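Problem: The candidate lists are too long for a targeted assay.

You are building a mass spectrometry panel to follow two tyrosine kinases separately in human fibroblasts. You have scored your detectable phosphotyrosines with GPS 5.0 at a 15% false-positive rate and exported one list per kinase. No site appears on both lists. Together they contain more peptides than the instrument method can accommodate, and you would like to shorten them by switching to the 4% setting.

Diagnosis: This is an ordinary excess of candidates, and a stricter cutoff is the right remedy.

Tightening causes trouble when kinases have high-scoring sites in common. Their unshared sites then drop out proportionally faster than their shared ones, and the lists grow more similar. GPS 5.0 tyrosine models are prone to this across the proteome. Your two lists, however, have nothing in common at the loosest setting. A stricter cutoff can only remove entries, so their intersection stays empty and their overlap remains zero at both 9% and 4%. No comparison of overlap across cutoffs is needed.

Action: Filter both lists at 4%. Check that each kinase retains several peptides with good signal and a confidently localised phosphate. If too few survive, use 9% instead. If there are still too many, rank the sites within each kinase by score and fill the available slots from the top.

Follow-up: Separate lists can still contain wrong assignments. Confirm that the selected sites respond to inhibition or depletion of their kinase before using them as activity markers.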